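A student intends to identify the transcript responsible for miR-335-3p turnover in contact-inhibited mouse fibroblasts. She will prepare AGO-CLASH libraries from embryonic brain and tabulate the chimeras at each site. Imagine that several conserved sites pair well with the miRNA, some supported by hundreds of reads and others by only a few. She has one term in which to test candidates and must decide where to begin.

**1. Should she set aside the sites with few reads?**

No. For conserved, well-paired sites in embryonic tissue, abundance is a poor guide to triggering in fibroblasts. Real triggers can be common or scarce. Because laboratories' results disagree, she should check how established triggers, such as Cyrano for miR-7, rank in her data. If counts recover them, counts can supplement pairing.

**2. How should she choose?**

She should enrich her libraries with a biotinylated probe, then retain UTR and noncoding sites with perfect seed matches and extensive 3′ pairing, both conserved. Next she calculates minimum free energy against the miRNA's 3′ region alone and takes the three most negative sites expressed in her fibroblasts. This is a reasonable default that hasn't been shown to outperform alternatives.

**3. What would identify a real trigger?**

Two CRISPRi guides should each increase the miRNA without increasing its passenger strand. Removing the main trigger site should also increase it and reduce the effect of ZSWIM8 loss. Most candidates will fail, so she should screen all three together and make deletions for any that pass.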